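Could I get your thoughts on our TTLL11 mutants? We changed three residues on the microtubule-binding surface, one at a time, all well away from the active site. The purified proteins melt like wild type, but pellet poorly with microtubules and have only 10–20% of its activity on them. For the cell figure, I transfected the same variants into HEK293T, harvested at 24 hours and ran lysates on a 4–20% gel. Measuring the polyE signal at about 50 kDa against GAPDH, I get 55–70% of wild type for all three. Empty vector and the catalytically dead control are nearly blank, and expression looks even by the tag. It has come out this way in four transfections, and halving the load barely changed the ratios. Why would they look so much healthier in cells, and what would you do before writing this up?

My best bet is that your 50 kDa signal includes another protein. In HEK293T, TTLL11 can glutamylate an unidentified substrate running between α- and β-tubulin, even when microtubule binding is impaired. Your gradient gel probably merges all three, and blank controls cannot exclude this because the band needs active TTLL11.

The reaction could also be saturating, with wild type reaching a plateau while overexpressed mutants catch up. Halving the load tests only detection saturation. PolyE also reports chains of roughly three or more glutamates, so need not track total glutamate added. Cellular partners or existing tubulin modifications could help recruit the mutants too.

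Before writing up, I would do the following:

1. Rerun your lysates on a 10% gel (74:1 acrylamide:bis, 375 mM Tris pH 9, 0.1% Sigma L5750 SDS), locating α and β with their own antibodies. Check whether the mutants lose tubulin signal but keep a middle band.
2. Quantify polyE on β (α is mostly tyrosinated here and a poor substrate), reporting any middle band separately. Normalise to total tubulin and subtract empty vector.
3. If β stays high, harvest at about 6, 9, 12 and 24 hours and titrate plasmid down 3-, 10- and 30-fold at constant total DNA, or use a weaker or inducible promoter. Quantify three transfections at matched tag signal while wild type is still rising.
4. If the ratios hold, blot your in vitro reactions with polyE, ideally using HEK293T tubulin, and check microtubule localisation in cells.

Your purified enzyme data already support a role for this surface. Hold off reporting the 55–70% as tubulin glutamylation until the bands are resolved.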